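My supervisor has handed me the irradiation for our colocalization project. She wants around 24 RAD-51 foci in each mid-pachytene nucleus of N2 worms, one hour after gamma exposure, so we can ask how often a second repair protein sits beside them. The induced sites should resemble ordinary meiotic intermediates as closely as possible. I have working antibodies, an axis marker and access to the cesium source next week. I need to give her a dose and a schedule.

My first instinct is to divide 24 by the familiar 2 to 2.3 breaks per nucleus per Gy and ask for about 11 Gy. But that treats every predicted break as a focus, and only about a third as many induced foci appear. I would end up with a dozen or so in total.

I should work from what can be counted, which is about 12 foci at 10 Gy and 25 at 30 Gy, endogenous ones included. Within that span, dose ≈ (target − 5) / 0.7. My target gives 19 / 0.7, or about 27 Gy.

Those values reflect one lab and one fixation time, and others do not consistently agree, so next week goes to checking them. I will try 0, 10, 20, 30 and 45 Gy, with the top dose there in case our response is shallower. I will pick L4s, irradiate 22 to 24 hours later, and fix after an hour. Each dose needs at least six gonads drawn from two biological replicates.

Staging has to be consistent, because drifting into late pachytene or including premeiotic nuclei would lower my average. I will also skip the intensely stained apoptotic nuclei where mid-pachytene ends. I will collect stacks at 0.2 micrometer spacing, deconvolve them and count through whole nuclei. For fused tracks, I will divide length by the average single-focus diameter.

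Then I can read the dose for 24 foci off my own curve and repeat it on new worms the following week.

Since she wants ordinary-looking intermediates, I will trace axes and divide them into thirds. Roughly 80% of foci should fall in the outer thirds, whereas uniform placement gives 67%. That pattern holds through 30 Gy but is essentially lost by 60 Gy, so I will aim to stay within 30.

My report will say foci, because nobody knows whether the missing breaks never form or escape detection. Any change of strain, microscope or recovery time will mean calibrating again.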